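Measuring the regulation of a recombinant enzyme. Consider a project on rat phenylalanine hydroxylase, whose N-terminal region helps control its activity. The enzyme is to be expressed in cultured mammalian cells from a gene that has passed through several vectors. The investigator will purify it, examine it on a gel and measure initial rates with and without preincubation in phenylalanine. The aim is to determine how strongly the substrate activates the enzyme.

Inspect the sequence just before the start codon, and leave inherited cloning bases out of the expression construct. Reclone through a restriction site that excludes them, preserving the native second residue.

Verifying the coding region alone does not guarantee the intended protein. With human ORMDL3 expressed from pCAG in HEK293F cells, one 14-nucleotide remnant gives mostly an apparently N-terminally shortened product. This still binds its partner enzyme, but the purified complex loses ceramide inhibition. Removing the remnant restores it. How often other proteins are affected is unsettled, so for the hydroxylase this is a cheap precaution.

Before trusting an old construct with leftover bases, prepare its product alongside a remnant-free version and a deliberate N-terminal truncation. Use a gel that separates those two controls. Also measure activation, because gels can miss single-residue changes. Should a lower band survive recloning, identify its N-terminus by mass spectrometry.

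Retain the old construct if both versions give one full-length band and the same regulation. Switch if recloning eliminates a lower band or restores regulation.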